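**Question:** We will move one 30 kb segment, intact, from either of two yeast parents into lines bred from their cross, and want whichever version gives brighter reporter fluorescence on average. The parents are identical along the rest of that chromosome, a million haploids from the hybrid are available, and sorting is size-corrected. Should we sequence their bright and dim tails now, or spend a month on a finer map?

**Model answer:** Cell size might be suspected of driving the sort, but it is corrected for.

The segment does bundle many variants into one reading, and contrary contributions can erase each other. An antibody recognising two phosphorylated forms of a protein similarly misses a drug that converts one to the other. In yeast, opposing linked alleles probably hide loci, so a complete inventory calls for unselected intercrossing ahead of extra sorts, checked against a single meiosis because labs' results are mixed.

Here, however, the segment moves intact. Any alleles that cancel during mapping will also travel together into the final lines, so their net effect is exactly what we need.

Sort now, taking about 100,000 cells from each 5% tail. Sequence both pools and choose the version enriched in the bright one. If neither is enriched, neither has a detectable advantage.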